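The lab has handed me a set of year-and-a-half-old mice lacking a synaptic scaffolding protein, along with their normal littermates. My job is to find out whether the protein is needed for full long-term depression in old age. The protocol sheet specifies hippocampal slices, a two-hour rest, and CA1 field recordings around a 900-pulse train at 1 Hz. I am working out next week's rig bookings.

Ordinarily I would give both genotypes the same short rest, but that could test them before either is ready. In rats, this depression takes hours after slicing to emerge fully, especially in old tissue. If my knockouts simply lag, I could report a defect that disappears by afternoon. I will book trains for 5–7 hours after dissection, balanced between genotypes. That timing is unverified for these mice, so I will first chart depression against hours since dissection in each group, and compare capacity only where both curves have stopped climbing.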